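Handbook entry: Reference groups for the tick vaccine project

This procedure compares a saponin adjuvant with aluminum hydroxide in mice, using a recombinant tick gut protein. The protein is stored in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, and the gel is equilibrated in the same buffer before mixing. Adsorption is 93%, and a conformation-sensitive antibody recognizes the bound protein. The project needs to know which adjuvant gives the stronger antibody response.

1. Take the existing formulation into mice, and let the antibody response decide. Use about three antigen doses spanning a hundredfold range, with the same amount of aluminum in every alum group. Give the saponin groups matching antigen doses. A range matters because one generous dose can push both adjuvants to a plateau and hide a difference.

2. Record the buffer and leave it unchanged. Aluminum hydroxide can make an unfairly weak reference when it is prepared with very little salt, as in plain Tris and sucrose, even if adsorption is nearly complete. Here both protein and gel are in 140 mM NaCl, so mixing them in any ratio preserves that concentration. Using I = ½Σcz², where c is ion concentration and z is charge, NaCl contributes ½(140 + 140) = 140 mM to ionic strength, and Tris adds a few more. This is near physiological, so no salt adjustment or extra buffer group is needed.

3. Confirm adsorption and epitope integrity on each batch. Pellet the gel, assay the supernatant for free protein, and repeat the antibody check on the bound material. These tests catch preparation failures, but they do not rank potency. The present 93% needs no improvement.

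4. Keep mixing and holding times constant. Check that batches settle similarly, and resuspend before filling each syringe, so that every animal receives comparable material. There is no established particle size to aim for.

5. Include protein without adjuvant. The alum groups should outperform it, which shows that the reference is working.

6. Measure specific IgG after every immunization, adding a functional assay if available. Adjuvants that look equal after one injection can separate after another. Report the comparison by dose and time point, and accept a consistent advantage for either adjuvant as the result for this antigen and schedule.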